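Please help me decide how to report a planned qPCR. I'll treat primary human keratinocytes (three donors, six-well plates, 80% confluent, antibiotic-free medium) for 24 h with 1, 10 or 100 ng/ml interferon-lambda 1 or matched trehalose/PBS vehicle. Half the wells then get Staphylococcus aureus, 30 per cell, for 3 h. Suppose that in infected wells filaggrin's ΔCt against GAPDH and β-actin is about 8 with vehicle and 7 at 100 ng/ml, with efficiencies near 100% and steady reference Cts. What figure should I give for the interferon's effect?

The calculation starts from the difference between the two ΔCt values. Taking ΔCt as filaggrin minus the mean reference Ct, the ΔΔCt is 7 − 8 = −1. With efficiencies near 100%, one cycle corresponds to a factor of two, and the lower value means more transcript. Steady reference Cts, given equal RNA input, indicate that the change lies in filaggrin itself.

One possible complication is that filaggrin expression rises with keratinocyte confluence, so an effect of interferon on proliferation could alter it indirectly. However, the cultures all start at 80% confluence and have only about a day to diverge, with growth already slowing. A substantial density difference would be needed to double expression, and any growth effect of interferon-lambda over that period is likely to be small. It would also most likely be inhibitory, leaving treated wells less dense and tending to lower filaggrin. This is an unlikely explanation for the rise.

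The bacteria could also affect filaggrin or damage cells, but both groups receive the same three-hour challenge, and the vehicle is matched. The comparison therefore fairly measures the effect of pretreatment in infected cultures. Whether that effect is specific to infection is a separate question, which the uninfected wells will answer.

The figure to give is an approximately twofold increase in filaggrin mRNA with 100 ng/ml interferon-lambda 1, relative to vehicle, in S. aureus-infected keratinocytes (ΔΔCt about −1, normalised to GAPDH and β-actin). Calculate ΔΔCt within each donor, average on that scale, and convert the mean and its confidence limits to fold changes, showing all three donor values. Report the lower doses and the uninfected comparison alongside it, each against its own vehicle control.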